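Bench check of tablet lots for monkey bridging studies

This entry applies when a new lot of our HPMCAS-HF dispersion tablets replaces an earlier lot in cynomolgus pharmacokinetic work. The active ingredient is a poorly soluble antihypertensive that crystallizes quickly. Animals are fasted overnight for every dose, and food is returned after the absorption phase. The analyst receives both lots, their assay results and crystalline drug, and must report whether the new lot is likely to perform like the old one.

Compare the two lots side by side in standard FaSSIF at pH 6.5, because the medium should represent the conditions of dosing.

A wider screen is needed when this polymer is given with a meal. The fed monkey's intestine reportedly lies around pH 5–6, and good release at 5.8 can mask poor release and crystallization within the matrix at 5.0–5.5. Exposure may then be smaller and far later. These animals absorb the dose while fasted, so that meal-related condition does not arise and the routine comparison is appropriate.

1. Determine the solubility of crystalline drug, Cs, in the day's FaSSIF at 37 °C. This provides the baseline against which both lots are judged.
2. Prepare three vessels per lot and three for crystalline drug, each containing at least twice the amount needed for saturation. With too little drug, a failed dispersion could dissolve completely and appear sound.
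3. Test intact tablets at 75 rpm for five hours. Faster paddles can erase real differences in disintegration or gelling.
4. Repeat with tablets held for one hour in gastric medium. Even a fasted dose passes through the stomach, where the wetted matrix may begin to crystallize.
5. Express each dissolved concentration, C, as S = C/Cs, and compare the rise, peak and duration between lots. Matching peaks alone can hide earlier precipitation.
6. View any remaining solids under polarized light. More drug crystals in the new lot would point to a physical stability difference that needs investigation.
7. Accept the lot if its profiles agree with the previous lot's within the project's preset limits, and proceed with the usual blood sampling schedule. The plasma results provide the final check of comparability.

State on the report that the conclusion covers fasted dosing, so that later readers know which conditions were assessed.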